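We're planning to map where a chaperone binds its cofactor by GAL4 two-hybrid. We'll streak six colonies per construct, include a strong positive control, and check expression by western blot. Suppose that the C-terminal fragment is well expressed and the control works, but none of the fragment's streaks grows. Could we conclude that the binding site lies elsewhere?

That inference treats all the co-transformants as one uniform thing. Where a population has parts that respond differently, an overall verdict can erase a strong response in one of them. Seedlings transferred to fluridone illustrate this: branching rises on existing root and falls on new growth, so a whole-root count can suggest that nothing happened.

Your parts are individual colonies, with the added danger that you may never pick the responsive ones. A real interaction can activate reporters in only 5–20% of them, though nobody knows how common such pairs are. Across that range, six colonies all fail between about a quarter and three quarters of the time. Neither the blot nor the strong control would warn you, and you could discard the very fragment that binds.

So 0/6 would be inconclusive, being compatible with a responding fraction as high as 39%. Measure the full-length pair's fraction first. Then patch 100 separate colonies for this fragment and for each empty-vector control, scoring growth with blue colour on X-α-Gal reporter plates as a share of viable colonies. Even 6/100 against clean controls supports an interaction if it recurs in an independent transformation. With 0/100, write "not detected" and give an upper bound of about 3%.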